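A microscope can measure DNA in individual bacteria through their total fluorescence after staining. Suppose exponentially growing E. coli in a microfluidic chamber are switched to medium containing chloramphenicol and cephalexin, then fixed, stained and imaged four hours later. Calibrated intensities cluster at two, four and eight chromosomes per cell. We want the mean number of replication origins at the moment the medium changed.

With division blocked and forks completed, every origin becomes one chromosome. Thus mean chromosomes C = O + L, where O is starting origins and L is origins gained afterwards, per cell. Since L cannot be negative, C bounds O from above. Late rounds also finish, so tight clusters cannot reveal L.

Chloramphenicol stops translation quickly but permits initiation longer than rifampicin, raising C by perhaps a quarter. To minimise L, perfuse rifampicin (300 µg/ml) with cephalexin (36 µg/ml) for about four hours, then take O ≈ C. Evidence across labs is mixed, so compare both drugs in parallel chambers.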